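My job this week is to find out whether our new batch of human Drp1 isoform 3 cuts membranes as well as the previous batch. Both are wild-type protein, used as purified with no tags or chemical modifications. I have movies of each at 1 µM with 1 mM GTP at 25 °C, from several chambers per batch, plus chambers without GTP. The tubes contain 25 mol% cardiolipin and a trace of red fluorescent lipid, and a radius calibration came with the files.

Can I take cutting at face value here? It misleads when fluorescent Drp1 is mixed with unlabeled protein, because the unlabeled molecules can sever tubes while the visible ones are defective. Alexa 488 maleimide can wipe out lipid-stimulated GTPase activity, BODIPY-FL iodoacetamide can spare it but may cause aggregation, and GFP impairs either terminus. Experience varies between labs, so even the workable 1:1 mixture with C-terminal mEGFP calls for checking the probe alone for binding and stimulation.

These batches carry no label, however. All the fluorescence comes from lipid, and each chamber contains only the preparation I am judging. Cutting is the right readout, and I can do the ordinary comparison.

1. I will confirm from the records that buffer, lipid composition and imaging settings match, then hide the batch names while scoring.
2. I will subtract background and convert each tube's starting fluorescence to a radius using the calibration.
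3. I will group tubes by radius. Without adaptors, fission declines above 200 nm and fails above 250 nm, so my main comparison will use tubes below 200 nm. Our cardiolipin content exceeds the roughly 20 mol% required.
4. I will choose one observation window after protein addition and score a tube as cut if a clear, lasting gap opens within it.
5. I will score the chambers without GTP identically, to see how much breakage handling and illumination might explain.
6. For every chamber and radius group, I will divide the number of tubes cut by the number initially intact.
7. I will compare those fractions between batches, treating chambers as replicates, and report the difference with its uncertainty.

If the batches agree at matched radii, with uncertainty small enough to exclude a loss that would matter to us, I will report that the new batch cuts comparably under these conditions.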